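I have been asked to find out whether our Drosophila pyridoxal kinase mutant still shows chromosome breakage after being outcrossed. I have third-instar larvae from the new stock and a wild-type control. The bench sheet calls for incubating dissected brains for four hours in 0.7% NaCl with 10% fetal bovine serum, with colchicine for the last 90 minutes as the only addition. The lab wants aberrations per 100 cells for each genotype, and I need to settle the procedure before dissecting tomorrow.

I should use the ordinary colchicine arrest exactly as the sheet describes it.

The genotype did make me pause. When these mutant brains are incubated with 1% glucose, roughly two in five mitotic cells keep their spindles despite colchicine, while wild-type cells lose theirs. In that setting I would include 1.7 mM tyrosine throughout, since it roughly halves the resistance with no apparent effect on breakage. Pyridoxal phosphate also helps the arrest, but it suppresses the damage being counted.

My medium, however, is just saline and serum. Without added sugar, mutant spindles depolymerize normally, so both genotypes should arrest properly and tyrosine has nothing to correct.

Tomorrow I will work in this order.

1. I will dissect at least eight brains per genotype and place each group in 2 mL of the saline and serum at 25°C.
2. After 2.5 hours, I will add colchicine to 10 µM in the same dishes.
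3. After another 90 minutes, I will give the usual hypotonic treatment, then fix, squash and stain the brains.
4. I will aim for 800 metaphases per genotype, keeping a separate tally for each brain. As with any arrest, I will note anaphases, which would tell me the colchicine had not done its job.
5. I will calculate 100 × aberrations / metaphases for each brain and compare the genotypes using those values. If shattered chromosomes prevent counting, I will report the percentage of cells with aberrations for both.

Wild type should have fewer than one aberration per 100 cells, and a stock that has kept its phenotype should show something like ten times the wild-type rate. The standard preparation is enough to see that difference.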